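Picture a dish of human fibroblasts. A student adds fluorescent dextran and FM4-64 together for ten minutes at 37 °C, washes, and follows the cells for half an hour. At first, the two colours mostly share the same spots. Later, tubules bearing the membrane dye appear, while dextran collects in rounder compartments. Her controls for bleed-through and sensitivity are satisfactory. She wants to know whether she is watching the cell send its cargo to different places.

When would we distrust that reading? We would hesitate in a walled cell, where dyes can reach the membrane at different times and enter separate vesicles for that reason alone. There we would load them together on ice first. But fibroblasts are animal cells, and the medium bathes their membranes directly. She has no wall delay to correct. She can keep her warm pulse, plot the fraction of dextran spots carrying membrane dye against chase time, and interpret the separation in the usual way, as evidence of endosomal sorting.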